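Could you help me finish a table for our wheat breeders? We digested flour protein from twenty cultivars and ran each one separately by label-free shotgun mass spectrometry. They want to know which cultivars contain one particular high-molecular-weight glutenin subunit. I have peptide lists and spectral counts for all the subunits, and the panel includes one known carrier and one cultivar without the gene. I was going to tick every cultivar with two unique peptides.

Noncarriers can yield several "unique" glutenin peptides, so inspect your known negative first. Keep peptides exclusive to your subunit. For each cultivar, calculate the residues they cover as a percentage of those they cover across the whole panel. Plot that against mean counts for a fixed, non-overlapping set spanning the region, and put cutoffs in the gap between groups. Tick cultivars with nearly full coverage and strong signal throughout. Treat patchy, faint signal as probable absence, without requiring zero peptides. Leave other patterns unresolved, and confirm representative calls by sequencing.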